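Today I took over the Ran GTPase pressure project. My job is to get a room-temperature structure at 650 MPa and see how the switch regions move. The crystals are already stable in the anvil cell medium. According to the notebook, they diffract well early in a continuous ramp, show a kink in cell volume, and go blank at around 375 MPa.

I should park a fresh crystal near 250 MPa for 12–16 hours before attempting the climb. That is two-thirds of the failure pressure, and I'll confirm it precedes the kink. An uninterrupted ramp probably scrambles the lattice with mixed conformers, and I can't assume that crossing slowly or resting at 650 MPa would fix that.

Fainter spots during the hold won't make me quit. Afterward I'll recheck pressure, step upward, and collect once the cell settles. The recipe has slim support, so failure means trying another crystal with a longer hold.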